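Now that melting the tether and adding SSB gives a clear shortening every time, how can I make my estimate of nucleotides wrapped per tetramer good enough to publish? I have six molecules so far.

First you need a true single strand. Melted duplex usually keeps its slack second strand, and if SSB couples the two, they share the load and shorten without any wrapping. Complete coupling gives x(F) − x(F/2), where x is bare ssDNA extension at force F, or about 0.05 nm/nt at 80 pN. Your SSB may not do this, so compare your six with that prediction and with true ssDNA at the same force, but don't convert them into nucleotides wrapped.

You also need an independent count of bound tetramers, because shortening alone can't distinguish a few that wrap a lot from many that wrap a little. Melted duplex also leaves the amount of available ssDNA uncertain.

I'd put a single 70-nucleotide poly(dT) site between duplex handles and use low nanomolar SSB or less, so each binding step is one tetramer. Hold at several forces from about 2 to 10 pN, since E. coli SSB unwraps progressively over that range. Add the distance between the DNA's entry and exit points, projected along the pulling axis, to the step size, then divide by the extension per nucleotide of bare ssDNA at that force. Omitting that correction undercounts the wrapping.

If you want the value on a crowded strand, keep the long tether, remove the second strand completely, and count labelled SSB by fluorescence calibrated against single bleaching steps and labelling efficiency. Without a count, report that strand's shortening per nucleotide at saturation and call the wrapping number model-dependent.

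Aim for 15 to 20 molecules per condition over at least three days, ideally with two protein preparations. Bootstrap over molecules and report calibration error separately. Keep salt, magnesium and SSB concentration fixed, since all three shift the binding mode, and record each tether's bare curve first.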